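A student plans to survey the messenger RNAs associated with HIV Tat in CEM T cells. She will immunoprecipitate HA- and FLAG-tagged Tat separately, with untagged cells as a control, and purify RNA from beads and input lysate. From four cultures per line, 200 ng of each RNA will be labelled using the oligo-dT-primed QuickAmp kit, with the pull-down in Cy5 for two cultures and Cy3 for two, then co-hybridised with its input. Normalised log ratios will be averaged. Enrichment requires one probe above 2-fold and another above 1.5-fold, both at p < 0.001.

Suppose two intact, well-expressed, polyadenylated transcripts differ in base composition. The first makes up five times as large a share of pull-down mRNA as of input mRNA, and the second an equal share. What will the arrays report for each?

Each spot compares a transcript's share of labelled pull-down RNA with its share of labelled input. Both transcripts are intact and polyadenylated, so oligo-dT priming will copy them, and sequence-dependent amplification and probe efficiency will largely cancel between the channels.

Base composition could still matter because Cy3 and Cy5 nucleotides are not incorporated identically, giving a transcript-specific bias that overall normalisation may miss. The balanced dye swap deals with this. If a transcript favours Cy5 by 1.5-fold, a true ratio of five reads as 7.5 in two cultures and 3.3 in the other two, and averaging the logarithms returns five. A true ratio of one reads as 1.5 and 0.67, and returns one. A false twofold enrichment would require a large bias that failed to reverse with the dyes, which is unlikely. A reversing bias can widen the scatter and weaken the p value unless dye orientation is included in the model, but it does not move the mean.

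Normalisation also sets the typical transcript to a ratio of one. If Tat-bound RNAs made up a large part of the pull-down, the typical transcript would be depleted and both ratios would shift upwards. For the second to reach twofold, the typical share would have to halve, and nothing given suggests such a wholesale change.

The arrays should report the first transcript at about fivefold enrichment, a log2 ratio near 2.3, perhaps slightly compressed. It should clear both fold thresholds and, with consistent probes, be called enriched. The second should lie near onefold, a log2 ratio of zero, and not be called. Absence of similar enrichment in the untagged control would then attribute the first result to Tat.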